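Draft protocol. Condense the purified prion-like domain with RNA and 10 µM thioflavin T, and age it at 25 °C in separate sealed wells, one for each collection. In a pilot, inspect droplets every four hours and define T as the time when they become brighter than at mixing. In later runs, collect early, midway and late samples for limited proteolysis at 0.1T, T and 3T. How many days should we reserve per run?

Comments. Repeated pipetting could disturb assembly, but each collection has its own well. The timetable, however, hangs entirely on a visible milestone that hasn't been tied to the underlying reaction. When such a milestone lags, every time calculated from it is late too, and when it never comes there is no schedule.

Your T may be like this. Amyloid can form while condensates stay round and appear no brighter, an unexplained behaviour whose generality is untested. You could wait indefinitely, or label an already converted sample as midway. The booking has to follow from a different pilot:

1. Record whole-well fluorescence every 15 minutes from mixing, subtracting a dye-and-RNA blank. Allow three days initially, and continue if there is no plateau.
2. Redefine T as the time when the signal is halfway from its fresh-condensate level to the plateau. This needn't mean that half the protein has converted.
3. Confirm by negative-stain electron microscopy that unbranched fibrils appear between the fresh and aged samples, regardless of droplet brightness.
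4. Repeat with independent preparations, check that 3T falls on the plateau, and reserve at least three times the longest half-time for each run.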